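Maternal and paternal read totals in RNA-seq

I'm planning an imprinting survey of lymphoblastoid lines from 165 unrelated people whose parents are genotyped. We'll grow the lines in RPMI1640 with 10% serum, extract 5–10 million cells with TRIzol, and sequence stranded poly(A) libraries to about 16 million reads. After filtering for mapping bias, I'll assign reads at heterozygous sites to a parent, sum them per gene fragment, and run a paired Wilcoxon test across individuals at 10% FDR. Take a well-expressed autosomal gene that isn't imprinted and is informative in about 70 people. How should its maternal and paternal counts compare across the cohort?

A lymphoblastoid cell carries two copies of this gene, with no parental mark telling it which to prefer. Feeding, crowding and the wait during pelleting may change total transcription, but they act on both copies without regard to parent. TRIzol then stops transcription and degradation almost immediately.

The cell's longer history matters more. Transformation and passaging can leave a line dominated by a few clones, and some genes are expressed from one randomly chosen allele in each clone. Such a line could be strongly skewed. To mimic imprinting, however, unrelated lines would have to favour the same parent. Even if all 70 were completely monoallelic, the expected split would be 35 to 35, with a standard deviation of about four lines. Clonality therefore widens the scatter without shifting its centre, and most well-expressed genes are little affected anyway.

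A cell heterozygous for a regulatory variant may also favour one copy, but the stronger allele is inherited about equally often from either parent. These differences likewise cancel across the cohort.

Maternal and paternal counts should thus be about equal overall, with a mean paternal fraction near 0.5 and paired differences scattered on both sides of zero. As a rough illustration, a between-person standard deviation of 0.10 to 0.15 would usually put the mean within about 0.03 of one half. Individual lines may be clearly imbalanced, but the paired Wilcoxon test should be nonsignificant, apart from the occasional false discovery that a 10% FDR permits.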